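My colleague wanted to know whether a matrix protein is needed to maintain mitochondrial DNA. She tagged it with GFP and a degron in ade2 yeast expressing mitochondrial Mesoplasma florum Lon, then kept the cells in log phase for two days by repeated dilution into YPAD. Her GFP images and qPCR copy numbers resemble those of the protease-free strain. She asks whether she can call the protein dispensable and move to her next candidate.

That conclusion is premature, because the protein was probably never removed. In ade2 cells, mf-Lon depletion requires adenine limitation and slowing growth, both of which her repeated dilutions prevented. She should grow cells to OD600 1.2–1.5 in synthetic medium with 50 mg/L adenine, wash them, and resuspend near OD600 3 with 1% glucose and 0–2 mg/L adenine. After confirming protein loss at about 4 hours, she can follow copy number against identically shifted protease-only and protease-free controls. Even then, a brief depletion in slowly dividing cells cannot establish long-term dispensability.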